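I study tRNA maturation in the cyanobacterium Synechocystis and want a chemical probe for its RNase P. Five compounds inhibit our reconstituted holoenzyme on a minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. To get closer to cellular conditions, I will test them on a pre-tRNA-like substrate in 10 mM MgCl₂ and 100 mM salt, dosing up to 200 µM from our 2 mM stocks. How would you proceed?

What stands out is that your substrate changes and your ions drop while DMSO stays at 10%. Bacterial RNase P can accept 30% DMSO in a high-magnesium, high-salt minihelix reaction but only about 2% in the kind you are planning. Expect the vehicle itself to suppress cleavage. Your species may have different limits, so measure them.

With the new substrate and buffer, record initial rates at 0, 0.5, 1, 2, 5 and 10% DMSO, and divide each by the rate at zero. Keep your present stocks only if the ratio at 10% remains near one.

If it falls, use solvent percentage = 100 × top dose / stock concentration to plan replacements. For 200 µM, 20 mM stocks bring you to 1%. If that is insoluble or still inhibitory, dissolve fresh solids in PEG 200, verify solubility and titrate it up to 10%.

Collect curves during the linear phase, including solvent-free reactions to expose losses that vehicle normalization would mask. Confirm inhibition on a denaturing gel and exclude substrate binding before choosing your probe.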